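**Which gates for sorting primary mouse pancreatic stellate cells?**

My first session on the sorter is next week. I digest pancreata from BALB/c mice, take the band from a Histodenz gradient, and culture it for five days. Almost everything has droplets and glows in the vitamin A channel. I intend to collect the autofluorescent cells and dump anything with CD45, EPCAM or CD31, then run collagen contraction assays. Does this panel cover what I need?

**Best answer**

You need SCA1 as a positive gate. The pancreas is wrapped in mesothelium, which can land in the same band as your cells. Many mesothelial cells appear to pass the vitamin A gate, and your dump channel isn't expected to catch them, so something like one collected cell in three could be the wrong type. That number isn't well established, so look at your own culture first.

On day five, double-stain a sample for GPM6A (mesothelial) and SCA1 (fibroblast), dividing each count by total nuclei. Back this up with qPCR for Msln and Upk1b versus Dpt and Ly6a.

If there's much mesothelium, gate on retinoid-positive, F4/80-negative, SCA1-positive events. Keep dumping CD31 and CD45, because endothelium and some leukocytes also have SCA1. Don't substitute PDGFRA or PDPN, whose genes both populations express.

Retest afterward. You want a steep drop in Msln and Upk1b with Dpt preserved. At least 90% SCA1-positive and below 5% GPM6A-positive is a sensible, unvalidated target. Since you're measuring contraction, also compare Acta2 with unsorted cultures, as sorting may activate the cells.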